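Wheat wholemeal digested overnight can leave twice as much starch with one amylase lot as with another of equal labelled activity. The assay kit's controls barely shift. Something in the flour possibly obstructs certain lots of the enzyme.

Similarly, one lot of the respiration inhibitor antimycin A can stop heart-derived cells dividing while others scarcely slow them. All raise the same stress marker, so that check cannot distinguish them. The cause is unknown.

In both cases, the result follows the source while a routine control stays reassuring.

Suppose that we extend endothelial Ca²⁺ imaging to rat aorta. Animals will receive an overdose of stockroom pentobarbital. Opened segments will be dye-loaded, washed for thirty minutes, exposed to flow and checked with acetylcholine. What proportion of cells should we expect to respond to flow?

Here the source in question is the pentobarbital brand, and the reassuring control is acetylcholine. In rat carotids, nearly all cells respond to flow after Euthatal and almost none after Pentoject, despite washing and a good acetylcholine response. Aorta may also read falsely low, but this is unestablished, so obtain a baseline before expecting any figure.

1. Use rising CO₂ by default, and confirm death by an approved method.
2. Score flow and 100 nM acetylcholine separately.
3. Before adopting or changing a barbiturate, record its brand and batch, and compare flow responses with CO₂ in a few rats.
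4. If only flow fails, verify perfusion, then suspect the euthanasia agent.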